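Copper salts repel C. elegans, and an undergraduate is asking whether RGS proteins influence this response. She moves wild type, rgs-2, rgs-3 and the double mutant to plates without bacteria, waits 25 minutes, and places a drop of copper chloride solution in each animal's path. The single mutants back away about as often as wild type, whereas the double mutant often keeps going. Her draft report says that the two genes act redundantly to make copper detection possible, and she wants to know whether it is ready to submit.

Question 1. Every strain waited equally long. Why might her conclusion still be wrong?

Answer. Equal waits can catch genotypes at different stages. With quinine, these mutants look defective soon after leaving food and hypersensitive later. The singles change over by about 30 minutes, but the double takes 45 to 60. If copper works similarly, she may have tested after the singles recovered and before the double did. The proposed reason is that excessive signaling reduces output from the ASH sensory neurons until fasting dampens it. Losing two inhibitors would prolong this, although that explanation for the delay has not been tested directly.

Question 2. What experiment should she run?

Answer. Above all, she should test every genotype, including wild type, at 10, 30, 45 and 60 minutes off food. Each point needs its own animals, with transfers staggered to keep scoring brief. She should use buffer, a low copper dose that wild type seldom avoids, and a high dose that it usually avoids. The low dose exposes hypersensitivity and the high dose exposes failure. Drops go ahead of forward-moving worms, and reversal within four seconds of contact counts as a response. She needs at least 40 animals per condition over three days, which gives a precision of only about 20 percentage points for differences.

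Question 3. How should she read the results?

Answer. For each dose and time, she subtracts the wild-type response fraction from the mutant fraction, since fasting can also alter the control. She plots these values against time, tests for a genotype-by-time interaction, and adds later points if a curve is still going up. Late recovery with heightened avoidance of dilute copper would contradict her draft and fit excess signaling. A persistent deficit would support impaired avoidance over the period tested. Copper need not follow the quinine schedule, so she should confirm key times with fresh worms and report both dose and wait.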